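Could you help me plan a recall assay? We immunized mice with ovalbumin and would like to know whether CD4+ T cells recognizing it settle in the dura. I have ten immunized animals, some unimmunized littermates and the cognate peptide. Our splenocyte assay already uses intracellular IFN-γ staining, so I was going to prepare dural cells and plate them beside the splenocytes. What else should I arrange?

Give the peptide to each dura while it is still in one piece, and release the cells afterwards. Dural cells stimulated after digestion reportedly have considerably lower viability, and rare antigen-specific cells are easily missed when few survive. Your splenocytes can stay in suspension.

1. Perfuse the mice to clear circulating cells, then lift off each dura in ice-cold PBS.
2. Incubate it whole for 4 hours at 37°C and 5% CO₂ in RPMI with 10% serum, 10 mM HEPES, brefeldin A and about 1 µg/mL peptide.
3. Move it into collagenase D at 2.5 mg/mL with DNase I at 125 µg/mL for 30 minutes at 37°C.
4. Disperse, filter and wash the cells. Apply viability and surface stains, then fix, permeabilize and stain IFN-γ.

Reserve some immunized duras for incubation without peptide, and give peptide to duras from the unimmunized littermates. A specific response should exceed both controls. Support for the survival advantage is anecdotal, so rehearse both orders on extra tissue and compare viability, live CD4+ numbers and signal.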